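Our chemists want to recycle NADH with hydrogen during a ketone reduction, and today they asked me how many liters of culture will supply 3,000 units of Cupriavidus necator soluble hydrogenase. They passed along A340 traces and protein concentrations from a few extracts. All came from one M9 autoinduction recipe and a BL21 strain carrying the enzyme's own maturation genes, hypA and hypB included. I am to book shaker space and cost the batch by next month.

An extract's activity reflects how much enzyme matured at the nickel dose used, and the best dose varies between systems for reasons still unknown. Scaling directly from these traces could therefore build a poor recipe into the budget.

This enzyme under autoinduction generally has enough at 1 µM, even lacking a permease, while 25–100 µM brings no return or a loss. Its regulatory counterpart, made with IPTG, can improve through 100 µM despite having a permease. The evidence is limited and inconsistent across labs, so I'll check before quoting a volume.

First I'll find out what dose they used and compare it with demand. Yield over mass, say 24 mg/L over 200 kDa, gives 0.12 µM as a bare minimum. I'll also look for hoxN1 on the plasmids. That permease is worth two- to threefold, and I can't get the same from more metal. Raising the dose would be a partial remedy if HypA and HypB were missing, but we have both.

Then I'll run the deciding experiment, with NiCl2 at 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate. The M9 gets 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Cultures stay at 22–25°C, with growth logged and several harvests across 36–40 hours, because the complex can fall apart later.

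After lysis under argon with 50 mM succinate, I'll measure NAD+ reduction under H2, primed with 5 µM NADH. Specific activity is (ΔA340/min × assay mL)/(6.22 × path cm × mg protein). I hope for 2–3 U/mg, or 4–7 with HoxN1. Much less would also make me question induction, timing and lysis.

Finally, I'll take the lowest dose giving peak activity. The liters required are 3,000 divided by the product of U/mg and mg of extract protein per liter at that dose, plus a margin for handling losses.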